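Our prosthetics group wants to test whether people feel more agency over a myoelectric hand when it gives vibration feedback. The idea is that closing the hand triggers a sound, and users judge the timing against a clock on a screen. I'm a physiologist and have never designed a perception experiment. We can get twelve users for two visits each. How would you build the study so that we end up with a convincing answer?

I'd compare vibration on and off within each user, with agency ratings as the primary outcome and the clock task as support. Twelve people can reveal only large effects (about 0.9 SD of the paired differences), and vibration can change when closure is felt without changing agency.

1. Test both conditions at each visit, reversing the order on the second and starting half the users with each.
2. Give ten minutes of grasping practice per condition, then collect 0 to 10 ratings of control and ownership. Add a practice round with vibration delayed by 500 ms, to check whether any buzz raises ratings.
3. Run four clock blocks per condition: judging closure without sound, sound without closure, and each when closure triggers the sound. Binding is scored as how far the two judgments move towards each other when paired.
4. Use a 2560 ms rotation, a 250 ms sound delay and 30 trials per block. Allow two hours with rests.
5. Match vibration in the baselines, including a buzz before the lone sound, so its timing cue is controlled.
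6. Define closure with a sensor, measure the real delays, hide the hand during clock blocks and mask motor noise.
7. Preregister the paired comparisons and plot every user.
8. Plan a check for occasionally timing the wrong event, which mimics binding in the averages. Keep reports near the other event, have a statistician compare wrong-event, no-binding and causal-inference (perceptual binding) models of each user's trials, and give clock results with and without users best fitted by wrong-event reporting.

Pilot on able-bodied volunteers to save your twelve. If the clock proves too demanding, have people estimate closure-to-sound intervals of 200, 500 and 800 ms instead.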